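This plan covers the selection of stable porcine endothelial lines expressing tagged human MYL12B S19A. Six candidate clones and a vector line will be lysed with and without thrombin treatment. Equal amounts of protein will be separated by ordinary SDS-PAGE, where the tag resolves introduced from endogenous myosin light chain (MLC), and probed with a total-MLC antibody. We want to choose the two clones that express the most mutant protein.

Ordinary densitometry will answer this question. S19A blots become misleading when a band from the pT18+pS19 antibody #3674 is taken to mean two phosphates, because that antibody also binds the mutant carrying only pT18. Our probe is a total-MLC antibody, and we will infer only protein abundance from it. The co-migration of phosphorylated and unphosphorylated forms is useful here, as it collects the introduced protein into one measurable band. Phos-tag separation is unnecessary.

We will identify the tagged band by its higher position and its absence from the vector line. Using exposures within the linear range, we will subtract local background and divide each tagged band's intensity by a total-protein stain of the same lane. Clones will be compared within the same treatment, with a shared reference lysate on each membrane if more than one is needed.

The untreated samples will provide the ranking, and the thrombin samples will serve as a consistency check. We will expand the two clones with the highest normalized signal.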